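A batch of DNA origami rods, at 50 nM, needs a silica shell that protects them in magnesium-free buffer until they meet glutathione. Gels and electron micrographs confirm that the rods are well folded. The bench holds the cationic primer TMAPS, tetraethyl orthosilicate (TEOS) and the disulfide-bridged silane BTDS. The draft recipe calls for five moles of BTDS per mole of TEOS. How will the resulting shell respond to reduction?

Each BTDS carries two silicons, so it supplies 10/11 of this pair's silicon. But deposition depends on rate as well as supply. TEOS reacts faster, probably forming an uncleavable network first, so the shell can survive glutathione. Therefore, set TEOS to zero. Only slow growth remains, so dose and time must rise. Multiply origami concentration × volume × nucleobases per rod, add six times that amount of TMAPS, then 125 times as undiluted BTDS, and rotate for four days. The kinetics are inferred and laboratories' results vary, so check that coated rods fall apart without magnesium only after reduction.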